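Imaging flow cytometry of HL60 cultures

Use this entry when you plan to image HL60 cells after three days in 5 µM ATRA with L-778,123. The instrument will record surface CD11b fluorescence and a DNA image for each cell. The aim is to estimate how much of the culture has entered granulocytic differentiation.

1. Do not gate dim cells with round nuclei as undifferentiated. Continuous L-778,123 produces that appearance despite strong granulocytic transcription.
2. Reserve Day 3 cells for ITGAM, ITGB2 and JAML RT-qPCR, with untreated, drug-only and ATRA plus vehicle controls, because images miss this program.
3. Wash both compounds from a sister culture at 24 hours, which lets surface markers and burst develop. Assay both on Day 3 against an equal ATRA-only pulse.
4. Record lobulation separately, since it stays suppressed after washout.
5. Judge differentiation only after completing steps 2 and 3.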